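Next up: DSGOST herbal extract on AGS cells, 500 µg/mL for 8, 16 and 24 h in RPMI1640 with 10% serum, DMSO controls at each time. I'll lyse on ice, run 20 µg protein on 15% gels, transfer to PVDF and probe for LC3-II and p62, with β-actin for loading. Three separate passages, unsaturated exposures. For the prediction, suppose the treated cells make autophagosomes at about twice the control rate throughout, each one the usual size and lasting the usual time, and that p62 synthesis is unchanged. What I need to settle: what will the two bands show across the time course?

LC3-II sits on autophagosome membranes, so its level follows the number present, which is formation rate multiplied by lifetime. p62 is cargo, and its level reflects synthesis against degradation.

Blocked lysosomal clearance would also raise LC3-II, but it would do so by making autophagosomes last longer, and p62 would tend to accumulate. Here their lifetime is normal, so a block doesn't apply. Twice the formation rate gives about twice as many autophagosomes and twice the delivery to lysosomes. They turn over within roughly tens of minutes to an hour or two, so the new level should be reached before 8 h. With synthesis unchanged, p62 will fall more gradually, towards roughly half of control if autophagy is its main route of removal, and less far otherwise.

Normalised to β-actin and the time-matched DMSO controls, LC3-II (about 14–16 kDa) should be roughly twofold stronger at 8, 16 and 24 h, holding a plateau. The p62 band should be weaker by 8 h and fade further or level off by 16–24 h.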